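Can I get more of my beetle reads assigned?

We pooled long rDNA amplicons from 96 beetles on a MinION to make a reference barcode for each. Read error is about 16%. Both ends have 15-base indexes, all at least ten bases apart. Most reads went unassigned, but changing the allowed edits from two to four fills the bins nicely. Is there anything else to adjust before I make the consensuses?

Best answer: Put it back to two, and require both indexes. At your error rate, indels and chance matches beside the tag defeat that spacing, so fuller bins can contain other beetles. Consensus calling won't reliably remove their influence, and errors can rise around tenfold.

Get depth from more sequencing, aiming for at least 100 filtered reads per beetle. Below 30, try three edits, then resequence. Evidence for the exact cutoff is narrow, so test several settings and stay below the one where the share of reads in unused index pairs or wrong taxa jumps.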